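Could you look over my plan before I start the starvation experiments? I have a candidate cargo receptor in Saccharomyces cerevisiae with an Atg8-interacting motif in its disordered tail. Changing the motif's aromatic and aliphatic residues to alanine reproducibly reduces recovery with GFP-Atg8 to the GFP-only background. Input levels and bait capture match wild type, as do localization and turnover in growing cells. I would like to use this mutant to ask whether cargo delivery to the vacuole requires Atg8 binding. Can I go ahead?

A pull-down signal arises when your receptor stays attached to the particular bait on the beads, so its disappearance speaks only for that bait. This causes trouble in human cells, which have six ATG8 paralogs. There, a double-alanine mutant can lose LC3B yet work through the others, which justifies a parallel deletion of the core and flank and a full binding panel.

Budding yeast has just one Atg8, and you have already shown that your mutant loses it. No untested paralog can compensate, so go ahead with the construct you have.

1. Introduce wild type, the mutant and empty vector into the receptor knockout, using the native promoter.
2. Include an atg8 knockout as the reference for blocked autophagy.
3. Starve the strains side by side and follow delivery, for example by release of free GFP from tagged cargo.
4. Compare free GFP as a fraction of total GFP signal across independent cultures.

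If wild type restores delivery and the mutant does not, that supports a requirement for Atg8 binding.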